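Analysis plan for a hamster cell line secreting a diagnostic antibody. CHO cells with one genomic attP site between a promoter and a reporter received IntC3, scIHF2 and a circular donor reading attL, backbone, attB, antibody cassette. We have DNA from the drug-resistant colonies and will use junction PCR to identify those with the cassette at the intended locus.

This donor has attL as well as attB. IntC3 tends to join attP to attL and insert the entire plasmid, so testing only attB junctions could reject targeted colonies. Our working map opens the donor at attL: promoter, attP, backbone, attB, antibody cassette, attL, reporter. We will amplify from promoter to backbone and from the cassette's far end to reporter, then sequence both products. Evidence for this preference is limited to one human cell line, so we will test it here by also screening for attB entry and backbone-free insertion.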